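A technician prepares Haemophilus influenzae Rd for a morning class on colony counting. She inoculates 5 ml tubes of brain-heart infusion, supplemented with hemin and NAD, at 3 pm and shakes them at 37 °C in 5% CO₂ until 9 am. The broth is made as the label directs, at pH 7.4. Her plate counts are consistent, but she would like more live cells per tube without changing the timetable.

**What would most people try first?** They would keep the broth near neutral, where growth is good. However, growth acidifies it, which probably reduces overnight survival.

**What should she do instead?** She should titrate autoclaved, cooled broth to pH 9.0 with NaOH, filter-sterilize it, and add the supplements just before inoculating. She can expect roughly fourfold more live cells.

**How can she confirm this?** The evidence is narrow, so she should start equal inocula at pH 7.5, 8.5 and 9.0 on three days, plate at 18 hours, and keep whichever gives the highest count.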